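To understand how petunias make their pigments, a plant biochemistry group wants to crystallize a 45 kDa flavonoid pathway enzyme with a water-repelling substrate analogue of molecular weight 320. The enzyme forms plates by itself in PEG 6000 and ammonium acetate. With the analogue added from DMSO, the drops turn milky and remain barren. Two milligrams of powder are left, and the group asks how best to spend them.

Move the analogue out of DMSO and into a surfactant vehicle, made of 25% Cremophor EL, 24.5% ethanol and 40% PEG 400 by volume, buffered with 5 mM Tris-HCl pH 8.0.

To see why, work backward from the crystal. Enzyme at 10 mg/ml contributes about 0.1 mM sites when 1 µl meets 1 µl reservoir and 0.2 µl ligand. A 10 mM ligand stock supplies a nominal ninefold excess, which favors full sites. Yet that stock makes up only one eleventh of the drop. DMSO so dilute is a weak solvent, and the analogue can separate out and prevent crystallization. Cremophor still forms micelles at the resulting 2.3%, and these probably retain the analogue, although they may reduce its free concentration.

For 10 mM, the microliters per milligram equal 100,000 divided by molecular weight, so dissolve 1 mg in 312.5 µl.

Experience with this blend is too narrow to promise success. Test both stocks in parallel, omitting enzyme or analogue in turn to learn which precipitates, and require omit-map density before claiming a complex.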